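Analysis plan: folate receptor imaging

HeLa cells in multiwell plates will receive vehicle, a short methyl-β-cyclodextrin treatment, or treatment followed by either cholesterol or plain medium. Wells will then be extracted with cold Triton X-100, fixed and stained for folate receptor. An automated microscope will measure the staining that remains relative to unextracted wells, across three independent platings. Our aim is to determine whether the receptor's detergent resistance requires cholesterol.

We will quantify cholesterol, phosphatidylcholine and sphingolipids per milligram of protein in detergent-free membranes from every arm, calculating losses as 1 − treated/vehicle. Mild treatment can displace proteins and deplete the latter two classes with bulk cholesterol unchanged, yet cholesterol may still rescue. Because findings vary between laboratories, we will check this directly.

We will attribute the effect to cholesterol loss only if cholesterol alone falls and add-back normalizes both it and staining. Otherwise, we will report any rescued effect as cyclodextrin-sensitive and reversed by cholesterol loading, pending independent cholesterol lowering.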